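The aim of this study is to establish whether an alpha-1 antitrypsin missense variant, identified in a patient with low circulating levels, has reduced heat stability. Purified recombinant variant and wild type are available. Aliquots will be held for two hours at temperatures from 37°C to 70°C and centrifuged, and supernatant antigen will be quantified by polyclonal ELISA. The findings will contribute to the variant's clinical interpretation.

The natural first analysis would compare the two curves in PBS. We will not rely on it alone, because dilute solution lacks the crowding that promotes serpin self-association and may make an unstable variant appear normal.

Both proteins will instead be heated concurrently at 250 μg/ml in 0% and 30% (w/v) Ficoll 70, with at least three replicates. Signals will be normalized to 4°C controls matched for protein and medium, and a midpoint, T50, will be estimated for every curve.

We define ΔT50 as the variant midpoint minus the wild-type midpoint. The primary outcome is ΔT50(Ficoll) − ΔT50(PBS), reported alongside both components with 95% confidence intervals. A negative outcome indicates that the crowded medium penalizes the variant more. Agreement in PBS alone will not be classified as normal stability.

Sensitivity checks will equalize Ficoll before centrifugation, vary its concentration, and substitute dextran and sucrose. Prior evidence is too sparse to supply an expected effect size, so a pilot will guide replication. Conclusions will be restricted to irreversible changes in folded protein.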